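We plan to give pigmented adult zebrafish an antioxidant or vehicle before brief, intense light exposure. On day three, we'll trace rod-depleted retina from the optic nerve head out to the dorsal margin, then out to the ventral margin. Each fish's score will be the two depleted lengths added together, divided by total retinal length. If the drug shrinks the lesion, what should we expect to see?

You are dividing a tissue at a handy anatomical feature, and such features are often off centre. Anything lying between the feature and the real middle gets credited to the wrong half. In zebrafish, the nerve lies ventrally, so a mostly ventral band of rod loss can be recorded as dorsal. That is why comparisons of halves need the midpoint of the retinal arc.

For this to mislead, though, the answer must depend on which side receives the damage. Your score adds the sides together. Every micrometre gained by one is lost by the other, leaving the sum unchanged.

Expect lower scores in treated fish if the drug shortens the lesion. Trace outward from the nerve as planned, and compare the totals between groups.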